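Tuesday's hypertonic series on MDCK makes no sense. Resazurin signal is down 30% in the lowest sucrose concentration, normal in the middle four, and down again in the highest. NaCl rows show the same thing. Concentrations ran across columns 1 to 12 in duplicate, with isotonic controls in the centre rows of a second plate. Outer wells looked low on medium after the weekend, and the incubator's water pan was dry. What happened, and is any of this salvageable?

This is almost certainly an edge effect from evaporation. With six concentrations in duplicate across the plate, your lowest sat in columns 1 and 2 and your highest in 11 and 12, where a dry incubator does most harm. Those cells spent the weekend in concentrating medium, so they were probably fewer or stressed before treatment. If you added resazurin without replacing the medium, unequal volumes would also have distorted the signal. The matching NaCl pattern fits, although the drop at the top concentration could include real hypertonic injury.

To confirm it, lay out the raw readings as a plate map. Evaporation should make column 1 worse than 2, column 12 worse than 11, and rows A and H low even at middle concentrations, with the corners worst. On the control plate, compare the ends of the centre rows with the middle, if you filled them. If columns 2 and 11 match the interior at the low end but not the high end, that hints at a real effect of the top dose.

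You can keep columns 3 to 10, rows B to G, as pilot data showing little difference across the middle four concentrations. Percent viability is less secure because the controls were on another plate. I would discard both extreme concentrations without attempting a correction, since dose and position cannot be cleanly separated.

For the repeat, refill the pan with sterile water, let the humidity recover overnight, and add a Friday check. Fill the perimeter wells with 200 µL of PBS and use only the inner 60. Scatter the concentrations across positions, with isotonic controls and cell-free blanks on every plate. Leaving the freshly seeded plate on the bench for 20 to 30 minutes helps cells settle evenly. Check confluence before treatment, and add resazurin in an equal volume of fresh medium. Include one or two higher concentrations too, because this series may barely have reached the damaging range.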